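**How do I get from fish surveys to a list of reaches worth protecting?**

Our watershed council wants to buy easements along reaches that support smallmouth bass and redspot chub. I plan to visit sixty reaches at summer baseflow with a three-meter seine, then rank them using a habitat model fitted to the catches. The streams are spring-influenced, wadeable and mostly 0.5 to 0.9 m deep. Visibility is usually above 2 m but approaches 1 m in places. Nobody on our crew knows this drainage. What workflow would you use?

**Best answer:** Make snorkeling your primary survey wherever you can see more than 1 m. In mostly clear streams like these, it typically detects bass and open-water minnows two to three times as often as a small seine. Netting alone would leave more occupied reaches looking empty, and they could drop off your list.

1. Measure horizontal visibility with a Secchi disk at each visit. Use capture at 1 m or less, or where a site is too shallow to snorkel. Above that visibility, a poorer view isn't enough reason to switch, because the seine also detects less in murkier water. Snorkeling may lead down to about 1 m, though evidence there is limited.
2. Mark out 100–200 m. Survey between 0800 and 1800 hours with one or two observers, according to channel width.
3. Work upstream at about 2 m per minute through all wadeable habitat. Where a mask won't submerge, walk slowly and scan the bed. Record depth, velocity and temperature.
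4. Check the methods locally, since you will act on absences in an unfamiliar drainage. In some regions they can find chub and young bass about equally often. Use both twice at 10–15 likely occupied reaches, several with 1–1.5 m visibility. Alternate the order and verify some identifications by capture.
5. Raise the visibility cutoff if snorkeling wins only in clearer water. Keep seining if it wins or adds fish that snorkeling misses.
6. Allow for remaining misses. One workable design is two visits per reach per season, analyzed with an occupancy model. Let detection depend on species, region if you span several, method, clarity, depth, depth squared, velocity and temperature. Allow the species and habitat effects to vary by method.

Count any confirmed detection as presence, and rank the remaining reaches for easements by their estimated probability of being occupied.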